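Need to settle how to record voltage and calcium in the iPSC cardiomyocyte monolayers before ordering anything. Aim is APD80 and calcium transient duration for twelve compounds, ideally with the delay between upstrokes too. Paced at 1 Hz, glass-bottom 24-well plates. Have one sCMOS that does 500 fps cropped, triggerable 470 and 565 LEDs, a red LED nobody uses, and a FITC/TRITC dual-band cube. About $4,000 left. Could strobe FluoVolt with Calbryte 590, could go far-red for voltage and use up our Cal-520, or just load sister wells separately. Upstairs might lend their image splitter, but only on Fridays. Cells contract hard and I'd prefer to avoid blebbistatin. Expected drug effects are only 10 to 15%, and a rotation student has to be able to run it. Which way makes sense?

I'd go far-red, with BeRST 1 plus your Cal-520, strobing red and 470 at 500 fps. That gives 4 ms sampling per channel with little crosstalk, ample for 10 to 15% duration changes, though upstroke delay will be coarse.

Confirm dye availability and that your LED is around 630 to 660 nm, then buy a matching FITC/Cy5 filter set, roughly $1,000 to $1,500. Start with 1 µM BeRST 1 and 2 to 5 µM Cal-520 AM.

Record at 37°C, trigger the LEDs from the camera, average ten beats, and correct the 2 ms channel offset. Large central ROIs reduce motion without blebbistatin. Pilot with vehicle and dofetilide, checking that contraction doesn't distort repolarization.

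If BeRST is unavailable, strobe FluoVolt and Calbryte 590, checking your cube's passbands first. In that case, give the 565 LED its own bandpass plus a 450 nm longpass, since its stray violet light may excite FluoVolt, and check crosstalk both ways in single-dye wells. Sister wells are simplest but lose the paired delay.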